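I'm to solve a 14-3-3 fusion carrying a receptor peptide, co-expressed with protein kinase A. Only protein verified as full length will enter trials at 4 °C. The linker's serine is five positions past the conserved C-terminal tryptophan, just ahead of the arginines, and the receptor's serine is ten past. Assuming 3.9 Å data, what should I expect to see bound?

Clipping of the tail would be everyone's first worry, but the full-length requirement deals with it.

What bothers me is trusting a reaction to pick one target among similar ones. Other susceptible groups can react too, and their products get the wrong label. In DNA footprinting, treatments aimed at guanine and adenine also cleave aminoallyl-dU, by an unknown mechanism, throwing off the band count. My extra target is serine five, and I could likewise misnumber everything, calling linker receptor.

I'll expect phosphate in the usual pocket, with serine ten as my working hypothesis. But the kinase can apparently modify a serine whose arginines come afterwards, and 14-3-3 can bind it backwards, at an unknown frequency. I'll trace peptide-free density from every nearby tryptophan and count residues. Five can span only about 17.5 Å, so a longer connection excludes it, while a shorter distance alone decides nothing. I'll refine feasible candidates both ways round, report a tie as ambiguous, and keep serine and threonine out of my next linker.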